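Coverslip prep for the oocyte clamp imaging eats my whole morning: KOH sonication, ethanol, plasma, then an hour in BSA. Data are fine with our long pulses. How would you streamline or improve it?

I'd clean in batches and drop the steps that duplicate each other. Your data are fine, so the aim is to get the same surface with less work. KOH followed by plasma is closer to single-molecule preparation than most oocyte recordings need.

Load a rack with a week or two of coverslips, sonicate for 10 minutes in ethanol, rinse well in ultrapure water, dry, and store covered. On the day, plasma treat what you need for one to two minutes, since the effect fades with storage. Put them straight into BSA for 10 to 15 minutes while you pull electrodes, then rinse with recording solution. Keep your current concentration, or start with 1 mg/mL from filtered, frozen aliquots. Much of the adsorption happens within minutes, so the full hour is probably unnecessary. That leaves about 20 minutes each morning.

Compare the old and new preparations on three or four oocytes each from the same batch, looking at background, sticking, and response size and time course. If background rises, restore the KOH as part of the batch clean. If oocytes stick or tear, lengthen the BSA step. You can also leave coverslips in BSA overnight at 4 °C, which is the better option if you want no morning preparation at all. For intact oocytes in ordinary epifluorescence, ethanol and water alone are often enough.

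If you peel your oocytes, the thin layer of solution underneath adds series resistance, so the membrane you image can charge more slowly than the clamp record suggests. Plateau measurements with long pulses can hide that, and BSA reduces sticking but adds little space. If you move to short pulses or kinetics, replace it with polyethylenimine (molecular weight about 750,000) at about 8.6 mg/mL in recording saline at pH 7.4 for 30 minutes, then rinse extensively and keep it wet. Despite its positive charge, it holds the membrane off the glass on a conductive cushion thin enough for TIRF. Some lag may remain, so first check the optical rise time with a fast voltage dye such as di-8-ANEPPS.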